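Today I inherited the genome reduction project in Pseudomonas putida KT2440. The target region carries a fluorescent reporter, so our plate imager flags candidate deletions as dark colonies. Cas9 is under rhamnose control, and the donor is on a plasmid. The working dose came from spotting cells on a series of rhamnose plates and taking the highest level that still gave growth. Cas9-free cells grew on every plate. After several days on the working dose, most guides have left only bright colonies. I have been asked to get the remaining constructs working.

I should give these constructs one generation of strong induction in liquid, then let them form colonies on rhamnose-free agar. A spot assay demands growth during constant Cas9 expression, just as a growth curve does. It says little about what cells can survive briefly, so the dose it selected may leave weaker guides short of Cas9.

I will find the lowest concentration that prevented growth and try three, five and seven times that amount, provided the Cas9-free strain tolerates them. Cultures will grow uninduced, be washed, and spend one ordinary doubling time in rhamnose before plating. An uninduced sample and the existing plate protocol will be my controls.

The imager can count total colonies for survival and dark ones for candidates. Since darkness alone does not prove deletion, I will check candidates by PCR from outside the homology arms and by sequencing. I want the highest confirmed frequency that leaves plenty of colonies.

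Support for pulsing is thin, and it will not overcome a saturated promoter or poor repair. Still, redesign can wait for these plates.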